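Dear student,

Have you noticed how often fragility depends on the way we test for it?

A sheet of intestinal cells in an oxygen-poor chamber can fall apart when given an ordinary fasting dose of bile. Supply its usual bacterial neighbours too, and it stays intact. The protection is unexplained, and a sterile test misses it entirely.

Likewise, certain wheats fend off bunt fungus in the field but become diseased when chilled for weeks and raised under glass. The long cold probably undermines their resistance. The biology differs, but each time an artificial setting makes a challenge seem more powerful than it is.

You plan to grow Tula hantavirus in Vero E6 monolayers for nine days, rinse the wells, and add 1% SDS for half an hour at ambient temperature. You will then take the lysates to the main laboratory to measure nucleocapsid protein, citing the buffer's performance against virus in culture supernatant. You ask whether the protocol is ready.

Look at where your evidence comes from. It describes an agent outside the setting in which you must kill it, and any protection from that setting goes unmeasured. Supernatant virus is your sterile cell sheet or glasshouse wheat, and the monolayer is your field. You would overestimate inactivation and carry live virus out.

So the protocol needs changing. Infected monolayers remain infectious after that SDS treatment, perhaps because there is too little detergent per cell. Surprisingly, 30 minutes in gentle 0.5% NP-40 leaves no detectable virus. Begin there, and don't substitute Triton, which can fail. Treat your largest cell load with your smallest volume, remove the detergent, and give survivors at least 7–9 days on fresh cells, alongside saline-treated and spiked controls. Use an immunostained plaque assay, since hantaviruses do little visible damage. Move nothing until all treated replicates are negative and our biosafety officer agrees.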